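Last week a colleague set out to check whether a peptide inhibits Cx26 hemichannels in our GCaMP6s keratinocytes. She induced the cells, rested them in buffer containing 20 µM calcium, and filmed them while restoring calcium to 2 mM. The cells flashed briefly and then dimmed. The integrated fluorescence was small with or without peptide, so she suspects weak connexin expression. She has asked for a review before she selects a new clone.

Most of the integrated signal in these keratinocytes comes from a broad wave peaking 2–3 minutes after calcium returns, well after the spike of the first 20 seconds. Her recordings show only the spike. Resting cells at 20 µM can eliminate the wave even though low calcium favors channel opening, so the clone may be fine. The wave may represent release from internal stores that severe deprivation empties, although this is untested.

She should repeat the work, above all with a different resting buffer.

1. Induce Cx26 and GCaMP6s for about 24 hours, because uncontrolled expression of leaky channels kills cells.
2. Rest confluent cultures in 60 µM calcium for 15 minutes at room temperature. Evidence for the threshold is limited, so also try concentrations on either side and keep the one that best distinguishes blocked from unblocked cultures.
3. Alongside peptide and vehicle, include uninduced cells, 100 µM flufenamic acid and, if available, a selective blocker.
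4. Film 20 seconds of baseline at one frame per second, restore calcium to 2 mM, and continue for ten minutes. Use each culture once.
5. Add about 0.4 µM ionomycin. Its peak must clearly top both earlier peaks to exclude indicator saturation.
6. Subtract each cell's baseline fluorescence, average across cells, and divide by the peak ionomycin rise above baseline. Integrate from calcium addition until just before ionomycin.

Before judging the peptide, she must see both phases in the vehicle cultures. If the wave is still absent, she should verify the resting calcium and confirm that the final level exceeds roughly 0.5 mM before blaming the clone. If the peptide pushes traces below baseline, the area stops representing calcium load, and she should cross-check by dye uptake. Even with good traces, the area may not be proportional to channel activity.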